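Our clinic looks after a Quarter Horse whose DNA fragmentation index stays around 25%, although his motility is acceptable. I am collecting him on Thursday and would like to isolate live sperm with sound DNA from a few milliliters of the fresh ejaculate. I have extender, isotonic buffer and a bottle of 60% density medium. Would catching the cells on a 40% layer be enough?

Suspend the semen in 30% iodixanol by adding one volume of 60% stock to one of extended semen. At that density, 1.163 g/ml, intact sperm mostly rise while dead and fragmented ones sink. Your 40% layer alone would catch both kinds.

Pipette 2 ml of 40%, then 2 ml of the suspension, then 2 ml of 20%. Give it 20 minutes at 1,000 × g, discard the surface cells, and aspirate where 20% meets 30%. You may keep only a fifth. Experience with such stallions is slight, so retest that fraction's DNA.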